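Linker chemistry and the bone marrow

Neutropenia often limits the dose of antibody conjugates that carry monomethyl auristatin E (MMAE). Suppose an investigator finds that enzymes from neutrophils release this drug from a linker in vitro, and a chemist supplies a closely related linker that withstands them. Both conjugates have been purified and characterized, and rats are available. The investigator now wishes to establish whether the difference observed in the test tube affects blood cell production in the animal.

Two processes appear to injure the marrow at different speeds. Hydrophobic conjugates undergo nonspecific uptake and can depress counts within days. Injury associated with protease cleavage seems to develop cumulatively. The conventional screen, read four to seven days after a single dose, therefore chiefly reports the first process. Detecting the second depends on repeated dosing and a late endpoint.

Begin by matching the pair for nontargeting antibody, drug loading, antibody exposure and hydrophobicity. Stereoisomeric linkers are convenient. To compare nonspecific binding, incubate fluorescently labeled conjugates in plasma at 37 °C for 96 hours and quantify high-molecular-weight species by size-exclusion chromatography.

Assign five or six rats each to vehicle and the two conjugates. At about four drugs per antibody, administer 10 mg/kg intravenously on days 1, 8, 15 and 22. More hydrophobic pairs may need less. Interim necropsies can be omitted for economy, but all four doses should remain.

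Obtain neutrophil and reticulocyte counts before dosing on days 8 and 22, and again on day 28 or 29. An additional day 5 sample can reveal a transient dip. Specify the late comparison between conjugates as primary. At necropsy on day 29, grade the myeloid and erythroid cellularity of sternum and femur. Assay unconjugated MMAE where possible, remembering that cleavage can raise it despite equal antibody exposure.

Early agreement followed by greater depletion with the cleavable linker, confirmed histologically, supports a contribution from cleavage. Normal early counts are a reason to continue at the same dose. A large early difference calls for another look at binding and clearance, and severe depletion in both groups calls for dose reduction.

The evidence behind this design is slight, and the minimum number of doses is unknown, so investigators should check the pattern against their own time course. The experiment identifies neither the protease nor its site of action, and it may not extend to other payloads or target-mediated toxicity.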